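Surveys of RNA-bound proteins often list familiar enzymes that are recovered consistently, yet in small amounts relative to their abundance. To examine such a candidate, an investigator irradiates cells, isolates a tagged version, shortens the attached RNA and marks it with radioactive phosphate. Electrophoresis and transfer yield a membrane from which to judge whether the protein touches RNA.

It is tempting to inspect only the predicted position and dismiss other signals as contaminants. A protein can, however, exist in several forms, and a rare one with unusual mobility may account for its capture. Evidence for this is limited to one protein, so each candidate needs its own examination.

Record radioactivity across the membrane, then detect the tag on that membrane with both short and long exposures. Look for a tagged species beneath each radioactive band, regardless of size. Untagged cells should give neither signal, and unirradiated cells should give no label. For each match, subtract background from the radioactivity and divide by that species' unsaturated tag intensity. Using total protein would dilute a rare form's score.

Two cautions govern interpretation. First, proteases act in lysates whether or not cells were irradiated, so a band in the no-UV lane need not have existed in vivo. Before describing a subpopulation, especially a fast-migrating one, exclude cleavage by varying lysate incubation, inhibitors and the tagged terminus. Second, signal depends on how readily RNA is labeled, so an unlabeled major species may nevertheless bind.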